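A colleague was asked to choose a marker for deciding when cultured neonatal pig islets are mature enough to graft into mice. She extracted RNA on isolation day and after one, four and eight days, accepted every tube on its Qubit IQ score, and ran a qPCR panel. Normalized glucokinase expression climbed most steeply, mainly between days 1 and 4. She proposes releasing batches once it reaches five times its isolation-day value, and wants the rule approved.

Accepting RNA on IQ and dividing by the first time point is routine, but IQ can pass badly fragmented RNA that barely amplifies. Neonatal pig islet RNA from days 0 and 1 should be presumed degraded, with an RNA integrity number (RIN) of roughly 2 to 3, probably from acinar RNase. Her rule could therefore release immature batches merely because their acinar cells have gone.

Approval should wait. She should run the stored RNA on a TapeStation and require similar RIN across days, preferably 7 or more, excluding anything below 5. Plotting raw reference-gene Ct against RIN at equal input will test that cutoff. Normalizing is no guarantee, as glucokinase and the reference may decay differently.

If the early tubes fail, she should rank the markers again from day 4 onward and rebuild the threshold on that baseline.

Evidence on this weakness of IQ is sparse. Before it becomes the only RNA check for batch release, she must compare it with RIN and Ct in her own islets, including severely degraded preparations.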